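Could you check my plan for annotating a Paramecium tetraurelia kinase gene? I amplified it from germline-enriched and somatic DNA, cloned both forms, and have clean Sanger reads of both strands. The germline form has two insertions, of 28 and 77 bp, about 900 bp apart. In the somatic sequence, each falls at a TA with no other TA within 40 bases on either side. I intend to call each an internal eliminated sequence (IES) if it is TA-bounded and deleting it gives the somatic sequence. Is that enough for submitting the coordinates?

Yes, that test suits these data.

It goes wrong when two IESs are separated by just one or a few retained bases. The aligner cannot anchor on so short a spacer and reports a single insertion. Deleting between the outermost TAs then takes out bases that the cell keeps, so the candidate generally fails and two real elements are discarded.

However, every excised IES leaves one TA behind, so such a pair leaves two TAs close together in the somatic sequence. Each of your junctions has a lone TA, with no other within 40 bases. Neither can hold a close pair, and the 900 bp between your insertions is ample for alignment. Go ahead as you planned.

1. Realign each insertion locally against the somatic sequence, including enough flank to anchor both sides. About 100 bases per side will do.
2. Consider every equivalent placement of the gap. Repeated bases at the edges let it slide, and the placement your software displays may not begin at the TA.
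3. Find the placement with a TA at each end of the germline segment. Delete the interior and one TA, and require an exact match to the somatic sequence.
4. Report the coordinates and lengths, stating that you count one TA. Both 28 and 77 bp exceed the usual Paramecium minimum of about 26 bp.
5. If either candidate fails, inspect the traces and sequence an independent clone, since a PCR error or an allelic difference can spoil an exact match.

Your annotation will describe the total DNA removed at each junction. An element nested inside another leaves no junction of its own, and finding one would require excision intermediates or a line that retains the outer element. That does not affect the coordinates you are submitting, so record each passing insertion as one IES.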